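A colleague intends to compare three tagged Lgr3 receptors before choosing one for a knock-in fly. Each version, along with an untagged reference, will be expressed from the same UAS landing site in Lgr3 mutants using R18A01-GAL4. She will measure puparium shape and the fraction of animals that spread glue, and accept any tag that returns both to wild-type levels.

Replace R18A01-GAL4 with R48H10-GAL4, keeping R18A01 out of every test genotype. The proposed driver carries part of Lgr3's own enhancer and eliminates glue spreading in some animals even when Lgr3 is intact and no effector is present. With it, even untagged Lgr3 restores the behavior only partly, although shape recovers completely. A perfectly functional tag could thus fail her criterion, or appear to damage just one function of the receptor.

R48H10-GAL4 uses an unrelated enhancer, includes six of the same thoracic Lgr3-positive neurons, and supports full rescue of both phenotypes. Relocating R18A01 is a poor substitute, since the defect follows that fragment across sites and activators.

She should compare animals carrying only the new driver with their driver-free siblings for each readout, then confirm complete rescue with her untagged reference. Keeping a common UAS landing site is sensible, and any tag that falls short should have its expression checked. With the driver changed, she should proceed and choose a tag that matches the untagged receptor on both measures.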